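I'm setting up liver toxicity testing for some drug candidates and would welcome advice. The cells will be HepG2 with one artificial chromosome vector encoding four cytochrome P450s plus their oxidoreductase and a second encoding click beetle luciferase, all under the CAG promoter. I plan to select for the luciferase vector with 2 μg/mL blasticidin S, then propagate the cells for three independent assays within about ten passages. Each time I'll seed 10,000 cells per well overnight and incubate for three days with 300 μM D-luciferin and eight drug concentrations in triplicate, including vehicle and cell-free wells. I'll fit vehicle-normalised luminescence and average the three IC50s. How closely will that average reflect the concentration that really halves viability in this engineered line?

One thing to consider is whether the line stays the same across your three assays. Blasticidin selects only for the luciferase vector, so the P450 vector could be lost or silenced unnoticed. Uniform dimming of luciferase would cancel on vehicle normalisation, but losing P450 activity would raise the IC50 of a bioactivated drug. Roughly half the activity would have to disappear to shift it twofold. Artificial chromosomes segregate with their own centromeres and avoid integration-site effects, and CAG generally sustains expression well. Even a loss of around 1% per passage would leave about 90% of cells carrying the vector after ten passages, so drift is unlikely to matter here.

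Luciferin supply over three days is another possible concern. Assuming 100 µL per well, you have about 30 nmol, and cellular luciferase consumes it slowly. Some chemical decay will occur, but it affects treated and vehicle wells alike. Depletion would have to be substantial and depend on cell number to distort the curve, which is unlikely at this seeding density.

Light output also depends on ATP and continued luciferase synthesis, so a candidate that inhibits the enzyme or suppresses expression could dim cells before killing them. This can be a large effect for particular compounds, but nothing you describe suggests it. After three days, the number of functioning cells should usually dominate the signal.

I would expect your average to reflect the true half-viability concentration well, roughly within twofold and comparable to ordinary assay scatter, provided the eight concentrations bracket the midpoint. Go ahead as planned, subtract the cell-free background and use the geometric mean of the three IC50s. Read the result as the concentration that halves the viable population relative to vehicle at 72 hours, including both growth inhibition and killing. A live-cell count near the IC50 is enough to confirm any candidate that drives a decision.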